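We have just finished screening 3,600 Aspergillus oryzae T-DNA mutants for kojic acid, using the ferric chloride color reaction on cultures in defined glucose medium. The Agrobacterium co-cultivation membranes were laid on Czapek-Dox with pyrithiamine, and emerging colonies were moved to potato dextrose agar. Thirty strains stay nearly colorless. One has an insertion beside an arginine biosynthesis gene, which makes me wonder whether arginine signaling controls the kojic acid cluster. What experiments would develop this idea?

Your colonies went directly from crowded membranes to rich agar, so none had to grow alone on Czapek-Dox. Auxotrophs could have survived, perhaps fed by bacteria or untransformed hyphae, though that route is unproven. With one hit per 120 strains, your screen could enrich them up to 120-fold. The arginine mutant may be colorless because it barely grows.

Single-spore all thirty on rich medium and check for bacteria. Spot equal doses of washed spores, widely separated, on rich agar, drug-free Czapek-Dox and screening agar. Score colony size and density against the parent after a week, and test alternative carbon sources for utilization defects.

Where only rich agar supports good growth, try amino acid, vitamin and nucleobase pools, then single compounds, and also ammonium instead of nitrate. Test arginine directly on your candidate, measuring dry weight and kojic acid. If both recover together, starvation is sufficient to explain the hit. Pursue signaling if output stays low at normal biomass, confirm the gene by complementation, and report how many hits fall into each growth class.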